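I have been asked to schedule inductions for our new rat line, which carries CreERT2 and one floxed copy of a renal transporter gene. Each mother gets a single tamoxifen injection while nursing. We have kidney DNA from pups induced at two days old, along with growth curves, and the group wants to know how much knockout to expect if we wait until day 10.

Ordinarily I would scale by body weight and milk intake, but that can overshoot measured deletion tenfold. In mouse kidney, Pkd1 readings can slide from around a quarter on day 2 to around 1% in week two. The evidence is slim and rats may differ, so I will pilot both days at our own gene, with enough DNA to detect 1%. Comparing copies inside and outside the floxed segment can miss deletion when excised circles linger. Both ages therefore also need a recombined-junction assay, calibrated on known mixtures.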